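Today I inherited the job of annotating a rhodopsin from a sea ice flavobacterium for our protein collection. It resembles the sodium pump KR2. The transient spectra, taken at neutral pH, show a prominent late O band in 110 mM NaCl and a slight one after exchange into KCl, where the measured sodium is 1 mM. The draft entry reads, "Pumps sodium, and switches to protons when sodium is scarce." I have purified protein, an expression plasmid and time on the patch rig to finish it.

That sentence assumes that KCl contributes nothing. In KR2, potassium at this level is weakly transported and makes a little O of its own. My slight band could therefore come from potassium or sodium, and its smallness tells me nothing definite about protons.

What I need most is a baseline with the same sodium and no potassium. I will make it from 1 mM NaCl and 109 mM chloride salt of N-methyl-D-glucamine (NMG), a bulky cation that is not carried. I will rerun both original conditions beside it at one pH and ionic strength. If the KCl band exceeds the NMG band, I will put the difference down to potassium. The literature is mixed even for KR2, and this is another protein, so I will also see whether the band tracks potassium as I swap it for NMG with sodium fixed.

The word "pumps" needs electrical support. I will voltage-clamp whole cells with each solution on the intracellular side, where the substrate enters. Should currents be minute, I will reclone with trafficking signals at the N and C termini. From a double-exponential fit at light-off, I will get the amplitude-weighted time constant, τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂). For a real substrate below saturation, I expect stationary current to climb and τ to fall with concentration.

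The proton claim gets its own experiment, with low sodium, internal pH from 6 to 9, and a known proton pump to prove that I can detect a response. If my protein is indifferent, I will delete the claim, noting that very high affinity transport remains untested. I must not overread any current lost in external acid, since without slower kinetics that might be inactivation.

I will finish by pairing flash-induced currents with spectra at matching sodium and pH, weighting decay components by their charge, Aτ. O can grow or fade while transport stays much the same, so where they disagree, my entry will follow the currents.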